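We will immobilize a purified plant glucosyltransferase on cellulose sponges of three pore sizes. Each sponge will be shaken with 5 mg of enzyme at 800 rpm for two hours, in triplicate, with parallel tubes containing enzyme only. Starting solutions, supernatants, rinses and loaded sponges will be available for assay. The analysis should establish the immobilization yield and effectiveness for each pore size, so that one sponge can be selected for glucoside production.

Both primary outcomes will be based on protein depletion. A shaken sponge may inactivate enzyme that never binds, and stable enzyme-only tubes cannot rule this out. Activity depletion would then inflate yield and depress effectiveness, possibly about twofold. A damaging sponge could even appear to be the best binder. Evidence for the size of this error is narrow, so we will estimate it for each pore size.

**Measurements.** We will determine total milligrams of protein and total activity units in each starting solution (P₀, A₀) and in each supernatant pooled with its rinses (P₁, A₁). Buffer shaken with the matching sponge will serve as the protein blank. Total activity on the rinsed sponge, S, will be assayed under the conditions used for the liquids.

**Validity checks.** We will confirm that the preparation is nearly pure, since total protein otherwise cannot stand for enzyme. Tubes containing precipitate will be flagged because their bound protein will be overestimated.

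**Primary outcomes.** For every tube, yield will be (P₀ − P₁)/P₀. Effectiveness will be S/[(P₀ − P₁) × a₀], where a₀ = A₀/P₀. We will report means and standard deviations by pore size.

**Condition of the unbound enzyme.** We will compare A₁/P₁ with a₀. Simple removal of enzyme does not alter this ratio, so a decrease larger than replicate error will be read as inactivation in solution.

**Secondary outcomes.** The quantity (A₀ − A₁)/A₀ will be tabulated as apparent yield. If a tube's protein data are lost, we will present that value only as an upper bound on yield, and S/(A₀ − A₁) as a lower bound on effectiveness.

**Selection.** Any sponge that lowers specific activity will also be tested at 400 rpm. The final choice will take account of activity per gram of sponge, because the gentlest loading need not produce the most active material.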